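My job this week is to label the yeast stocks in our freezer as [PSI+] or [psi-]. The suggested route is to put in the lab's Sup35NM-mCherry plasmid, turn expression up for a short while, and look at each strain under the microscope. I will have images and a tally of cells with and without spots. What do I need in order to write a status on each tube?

Spots appear when tagged Sup35NM collects in aggregates and stands out from the surrounding fluorescence. So an even glow could mean either no prion or a reporter that fails to show it. With mCherry, [PSI+] strains usually glow evenly, and I would mislabel whole stocks. The fusion's activity in suppression and toxicity tests is no reassurance. Soluble fluorescent fragments might hide the spots, but that is unproven.

What I need most, then, is Sup35NM-GFP. I'll remember that it increases toxicity in [PSI+] cells. I'll induce known [PSI+] and [psi-][pin-] strains alongside, matched in background where possible, and compare the fractions with foci. If my positive is blank, I'll check its induction and status before reading anything else.

Could I also create spots? Yes, in [psi-][PIN+] cells, as rings or dots, so that control goes in too. For stocks with a suitable nonsense marker, I'll confirm in uninduced cells that suppression disappears after three passages on 4 mM guanidine hydrochloride.

I'll request the GFP plasmid today and use it on every stock, including any previously called negative with mCherry.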